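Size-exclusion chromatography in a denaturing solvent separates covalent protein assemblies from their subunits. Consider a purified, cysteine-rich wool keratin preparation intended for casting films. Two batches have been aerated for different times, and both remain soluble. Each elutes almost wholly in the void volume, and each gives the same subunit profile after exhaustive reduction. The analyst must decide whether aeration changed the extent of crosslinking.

Comparing untreated and completely reduced chromatograms is customary, but here it cannot establish that the batches are alike. A chain elutes with the large assemblies whether one disulfide or many attach it, and complete reduction erases the distinction. Partial reduction should liberate sparsely attached chains first.

Block free thiols in both batches with N-ethylmaleimide and remove the excess. Treat matched aliquots with reductant ranging from zero to well above the routine concentration, which may be insufficient for so much cysteine. Keep protein concentration, pH, temperature and time identical. Stop the reactions in the same way, for example with excess alkylating agent, so that reduction does not continue in the autosampler.

For each run, divide oligomer area by the summed monomer, dimer and oligomer areas, and check total recovery. Select a dose that leaves the reference batch with clear monomer and oligomer peaks, then repeat on independent preparations. The working dose must be found for each material. Consistently greater oligomer retention across informative doses shows greater resistance to reduction, which is indirect evidence of heavier crosslinking.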